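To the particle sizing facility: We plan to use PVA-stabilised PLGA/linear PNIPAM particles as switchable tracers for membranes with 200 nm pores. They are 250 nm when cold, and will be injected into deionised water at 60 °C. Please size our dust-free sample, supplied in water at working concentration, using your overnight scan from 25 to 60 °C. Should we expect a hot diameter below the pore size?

Dust is the usual threat to a size measurement like this, but your sample is free of it.

What concerns us is that the test and the application reach the same temperature at very different speeds. Where a structure rebuilds itself along the way, two routes can leave two lasting products.

Injection heats your tracers in seconds, whereas our scan takes all night. Uncrosslinked PNIPAM blends stay larger with gradual warming, possibly because fewer globules nucleate, and soaking in hot water is unlikely to erase the difference. The scan will probably read above 200 nm, so you could reject tracers that would approach half their cold diameter in use.

The size you need must come from fast heating. We propose a direct jump from 25 to 60 °C at our fastest rate, at least 10 °C/min, repeated over three cycles with recovery checked between them. We will report the achieved rate, since injection is faster still, and use a separate stepped scan only to find the switching temperature.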